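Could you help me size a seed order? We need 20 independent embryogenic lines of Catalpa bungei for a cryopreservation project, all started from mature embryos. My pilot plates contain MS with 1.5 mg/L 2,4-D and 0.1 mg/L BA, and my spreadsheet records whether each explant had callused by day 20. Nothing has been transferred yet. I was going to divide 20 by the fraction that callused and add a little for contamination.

Switch induction to MS with 1.5 mg/L BA and 0.2 mg/L NAA, and base the order on green, compact callus. Your present medium tends to produce brown tissue that dies when transferred, so the spreadsheet could show plenty of callus while promising no lines. Look at the pilot's colour now.

Next, allow for three rounds of loss. A little over half the explants should give green callus in darkness. Just under half of those should turn yellow-green under 16-hour days on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Expect about a sixth of these to become embryogenic on 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Budget for that last transfer, since tissue left on DKW is unlikely to convert.

The number of explants needed is the target divided by the product of the stage rates. That product is roughly 0.04, giving 20 ÷ 0.04 = 500. Count one explant per seed for independence, and add a generous reserve. These rates rest on one genotype, so run a small lot through every stage and recalculate.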